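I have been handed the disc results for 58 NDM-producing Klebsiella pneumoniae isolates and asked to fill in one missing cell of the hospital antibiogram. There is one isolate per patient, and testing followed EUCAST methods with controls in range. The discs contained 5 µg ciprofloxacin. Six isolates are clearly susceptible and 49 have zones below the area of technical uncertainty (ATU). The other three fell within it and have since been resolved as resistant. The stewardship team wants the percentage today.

So many small zones in NDM producers make me stop and ask whether I can believe them. With cefiderocol I could not. Its discs can falsely indicate resistance in metallo-β-lactamase-producing Enterobacterales, even below the ATU, and I would confirm every resistant or uncertain result by microdilution in iron-depleted broth before counting it. That drug's uptake depends on iron availability, and its inhibitory concentrations in these organisms often sit near the breakpoint.

These discs held ciprofloxacin, though. It does not rely on iron transport to enter the cell, and NDM does not hydrolyse it. Disc diffusion is an established test for it, and fluoroquinolone resistance commonly accompanies NDM in Klebsiella, so the low figure is unsurprising. The controls passed and the uncertain results have already been dealt with.

I will accept the 49 small zones as resistant without further testing. Susceptibility is 6 divided by 58, or about 10%. I will enter that with the isolate count and the method, and send it this afternoon.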